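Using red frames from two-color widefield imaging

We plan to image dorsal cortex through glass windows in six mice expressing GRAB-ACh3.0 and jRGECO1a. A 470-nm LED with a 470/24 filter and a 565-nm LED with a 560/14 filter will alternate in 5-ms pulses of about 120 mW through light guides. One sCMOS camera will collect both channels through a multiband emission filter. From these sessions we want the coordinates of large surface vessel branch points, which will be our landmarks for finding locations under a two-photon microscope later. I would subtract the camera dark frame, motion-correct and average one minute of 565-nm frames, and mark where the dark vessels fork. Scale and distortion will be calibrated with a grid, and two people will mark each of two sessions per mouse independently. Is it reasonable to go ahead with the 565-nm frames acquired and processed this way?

Hemoglobin absorbs strongly across the band passed by your 560/14 filter, which is what you need here. Although the emitted light is red and passes through blood more easily, the excitation is yellow-green. Surface vessels shade the jRGECO1a beneath them and contain no indicator themselves, so they should appear dark against fluorescent cortex. Both oxygenated and deoxygenated blood absorb well at this wavelength, so arteries and veins should both show up.

Calcium transients and changes in blood volume matter when you interpret these frames as activity, but you only want positions. A minute of averaging should smooth out the transients, and dilation changes a vessel's width much more than the place where its centerline forks. Any green signal that leaks in from the alternating channel would carry shadows of the same vessels onto the same camera, so it is unlikely to move a landmark appreciably. Uneven illumination from the light guides varies over distances much larger than a vessel and should not hide the forks either.

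Under the two-photon microscope, you will have a smaller field and a thin optical section. That can make fine or deep vessels hard to match, but large surface branches lie just below the glass and remain recognizable by their shapes and the shadows they cast. Your grid handles scale and distortion, while two people marking two sessions will show whether any forks are ambiguous or unstable.

Yes, go ahead with the 565-nm frames as you describe. I am confident that they are suitable for locating large surface branch points.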